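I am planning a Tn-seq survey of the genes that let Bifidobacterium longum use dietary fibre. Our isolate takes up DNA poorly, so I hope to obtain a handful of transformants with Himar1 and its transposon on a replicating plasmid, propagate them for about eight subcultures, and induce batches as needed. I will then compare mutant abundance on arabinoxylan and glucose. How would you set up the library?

Most people would choose hyperactive C9 and treat the first colonies as proof that the construct is tolerated. Yet in a strain of Chlamydia trachomatis, C9 and its transposon on one replicating plasmid give transformants that subsequently die out without induction. Your isolate may behave differently, but eight subcultures make it worth checking.

Take a few independent transformants through all eight without inducer, alongside a healthy empty-vector control. Select for the backbone marker, because a chromosomal transposon can keep cells resistant after the plasmid has gone. Count colonies at each transfer.

If C9 gives no transformants, or they dwindle while the control thrives, try E137K alone under an inducible promoter and a riboswitch suited to your host. That design works in Chlamydia, but rescue has yet to be shown in bifidobacteria, so repeat the passage test. Move to a weaker enzyme if it also declines.

Make your fibre library with the most active version that keeps up with the control and gives more distinct chromosomal insertions with induction than without.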